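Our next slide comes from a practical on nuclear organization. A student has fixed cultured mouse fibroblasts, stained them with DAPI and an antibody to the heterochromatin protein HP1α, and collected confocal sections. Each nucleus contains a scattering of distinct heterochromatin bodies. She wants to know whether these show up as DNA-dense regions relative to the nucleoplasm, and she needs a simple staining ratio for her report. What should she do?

She should use the DAPI images she already has. Outline the HP1α foci, subtract background, and divide their mean DAPI intensity by the nucleoplasm's. You would need an anti-DNA antibody, backed by FISH, for the Pdd1p bodies of developing Tetrahymena macronuclei, where weak DAPI staining hides probable DNA enrichment. But these are mouse cells. Their heterochromatin bodies are chromocenters, which are compact and stain brightly with DAPI, so that reversal does not arise. She can expect a ratio above 1 and report it as relative staining consistent with dense DNA.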